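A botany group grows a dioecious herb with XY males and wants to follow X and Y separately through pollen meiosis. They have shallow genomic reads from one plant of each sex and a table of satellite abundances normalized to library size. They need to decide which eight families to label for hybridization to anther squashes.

Reads combine autosomal copies (A) with sex-linked ones, so male/female abundance is R = (A_male + X + Y) / (A_female + 2X). Large A therefore hides Y enrichment, unequal A can create even the biggest ratio and excess, and position never enters.

Consequently, choose at least four highly or moderately abundant tandem families regardless of R. Give the remaining places to biased families (R ≥ 2, no female reads or R < 0.75), most abundant first, retaining rare male-biased ones as possible Y-exclusive markers. Compare signal positions in several plants per sex.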